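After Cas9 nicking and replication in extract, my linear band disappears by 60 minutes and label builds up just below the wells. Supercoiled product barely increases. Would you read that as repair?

Not on that evidence alone. The broken ends are being processed, but they can enter large products without completing synthesis. A linear band suggests that forks converged on the nick, so end-joined multimers are most likely. Unresolved recombination intermediates are next, followed by catenanes or incompletely deproteinized DNA.

I'd check in this order, with a no-nickase reaction alongside:

1. Treat leftover sample again with SDS and proteinase K, then phenol extract. If the material moves down, protein was holding it back.
2. Cut once, far from the nick. Persistent slow species suggest branched DNA, whereas catenanes and head-to-tail multimers collapse to unit length. Other end-joining orientations give new sizes.
3. Repeat with RAD51 blocked by BRC4 peptide, and separately with a DNA-PK inhibitor such as NU7441. Loss of the upper signal points to recombination or classical end joining, respectively. Joining by annealing can survive both.
4. Quantify a short fragment spanning the nick at 30, 60, 120 and 180 minutes, normalized to a distant fragment.

I'd call it repair once that fragment rises above the contribution from unbroken daughters, including plasmids that escaped breakage. That can happen without more supercoiled product, because repaired DNA may remain in multimers or be nicked again. If the digests are ambiguous, a 2D gel will separate branched from linear molecules. Include the wells when quantifying, so trapped label isn't mistaken for degradation.

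If the fragment stays at baseline and you use tandem targets, try just one, since clusters can suppress repair, possibly because Cas9 stays bound. Enzyme-free nicks protected from ligation by flanking Tet repressor make a good positive control.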